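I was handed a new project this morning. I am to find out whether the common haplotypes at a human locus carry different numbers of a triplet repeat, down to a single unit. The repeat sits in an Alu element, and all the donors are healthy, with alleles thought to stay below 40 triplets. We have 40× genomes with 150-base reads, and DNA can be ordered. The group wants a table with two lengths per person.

My first thought is to run ExpansionHunter or HipSTR, since the alleles fit in a read. But how many reads would cross one? I expect (depth/2) × (read length − tract − both flanks)/read length. A 115-base tract, counting adjacent homopolymers, with 10-base flanks leaves two, and Alu flanks will cost me more. Those callers could disagree with amplicons for most donors with longer alleles. I can't just redo suspicious calls, because a lost allele can pass for homozygosity.

So I need long-read amplicons on everyone, with the genomes supplying SNP haplotypes. I'll order DNA, run long-range PCR from unique flanks, note gel sizes, and aim for about 3,000 nanopore reads across the repeat per donor, though the minimum isn't known. Then I'll run TRGT with fixed boundaries and look through the reads for stutter and dropout, especially where gel or haplotype disagrees.

Even deep counts can shift with basecalling, so I'll use one model throughout. I won't label the table exact until I've checked a subset by capillary sizing.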